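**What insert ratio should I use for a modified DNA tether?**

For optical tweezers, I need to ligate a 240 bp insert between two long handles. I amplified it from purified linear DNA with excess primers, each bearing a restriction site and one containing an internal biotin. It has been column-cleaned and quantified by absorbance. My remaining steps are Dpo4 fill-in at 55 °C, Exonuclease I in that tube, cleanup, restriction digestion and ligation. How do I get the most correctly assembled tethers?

Start near equimolar, but change the insert preparation first, because the ratio assumes all that DNA is insert.

Excess primers may have slipped through your column. When you lower the temperature for Exonuclease I, they can prime on one another, and Dpo4 can fill them in. These double-stranded dimers escape the exonuclease. They could also carry both restriction sites and join your handles into tethers lacking the real insert.

Go directly from 55 °C to another column so that no polymerase or dNTPs reach the digest. A heat pulse is no substitute with Dpo4. Your original order is suitable only when sensitively stained denaturing PAGE finds no residual primer.

For 100 µl of eluate made up in 1X ThermoPol, use 0.5 µl Thermolabile Exonuclease I at 37 °C for 4 minutes. Ice it until you can heat at 80 °C for 1 minute. After a final column with two washes, collect it in 10 mM Tris-HCl, pH 8.0.

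How much dimer forms is not established. Before cutting and ligating, use native and denaturing gels to verify that exonuclease treatment left only full-length insert.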